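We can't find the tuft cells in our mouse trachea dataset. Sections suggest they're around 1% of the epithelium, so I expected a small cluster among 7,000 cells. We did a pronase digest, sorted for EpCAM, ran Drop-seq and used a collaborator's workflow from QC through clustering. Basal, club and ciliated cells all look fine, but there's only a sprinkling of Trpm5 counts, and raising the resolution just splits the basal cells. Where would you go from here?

I'd first check whether the workflow discarded or buried them. Go back to the unfiltered matrix and look for barcodes coexpressing Trpm5, Pou2f3, Gng13, Gnat3, Lrmp, Avil and Alox5ap. You'd expect 70 cells at best, and Trpm5 alone is unreliable at Drop-seq depth.

- If candidates pass QC but are scattered, gene selection or PCA probably missed them, which higher resolution can't fix. Check whether the markers survived, since requiring detection in even 1% of cells could remove them. Keep genes seen in three cells, use about 3,000 variable genes, 30 to 50 PCs and 10 to 15 neighbours. GiniClust is a useful fallback for rare populations.
- If they appear only before QC, see which filter removed them. Try a floor of 200 genes, and review the doublet and mitochondrial cutoffs.
- If markers never coincide beyond chance, the counts are probably ambient and the cells were lost in preparation. Run Trpm5 and Pou2f3 qPCR on the leftover trachea, the digest and both sort fractions. Loss during digestion argues for trying papain, while loss at the sort calls for wider scatter gates and checking that pronase hasn't weakened EpCAM staining.

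A few dozen cells with coherent markers can be annotated without their own cluster. If you need more, enrich from ChAT-GFP mice, and include the upper trachea.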